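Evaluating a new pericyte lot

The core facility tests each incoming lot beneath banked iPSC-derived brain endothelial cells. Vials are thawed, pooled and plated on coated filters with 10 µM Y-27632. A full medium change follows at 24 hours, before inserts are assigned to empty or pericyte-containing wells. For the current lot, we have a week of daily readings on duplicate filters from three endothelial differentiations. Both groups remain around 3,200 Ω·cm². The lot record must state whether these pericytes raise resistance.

1. Accept the monocultures as the reference. A reference becomes misleading when the endothelium is plated without ROCK inhibitor, because pericytes can then earn credit for reversing plating stress. These cells spent their first day in Y-27632 and held a high resistance, so the routine two-group comparison is sufficient and needs no extra arms.
2. Calculate (measured resistance − blank resistance) × filter area for each reading. This removes the contribution of the membrane and medium.
3. Average each pair of filters, and subtract the monoculture peak from the co-culture peak within each differentiation. Working within batches keeps their differences out of the estimate.
4. File the absolute peaks, the mean difference with its confidence interval, and daily values as fractions of the matching monoculture peak. The interval matters because three differentiations can miss a small effect.
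5. If the differences scatter around zero, enter "no detectable increase in TEER." Do not mark the lot defective for this alone, since pericytes may add little resistance to an already tight layer.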